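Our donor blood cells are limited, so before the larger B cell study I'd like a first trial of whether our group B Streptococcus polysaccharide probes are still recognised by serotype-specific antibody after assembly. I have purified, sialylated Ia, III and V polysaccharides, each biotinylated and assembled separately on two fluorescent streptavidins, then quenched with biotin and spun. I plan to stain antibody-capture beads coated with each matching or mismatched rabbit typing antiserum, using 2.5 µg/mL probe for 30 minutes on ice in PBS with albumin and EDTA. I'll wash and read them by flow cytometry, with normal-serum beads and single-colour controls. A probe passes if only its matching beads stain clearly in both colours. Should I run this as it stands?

If your probes remain recognisable, each should stain its matching beads in both colours and leave the others dim. So the first thing to ask is whether a bad probe could give that same pattern.

Sticky aggregates, or antibodies against streptavidin or a fluorophore, could make beads bright. However, stickiness should also show on normal-serum beads, and a serum recognising the scaffold would bind all three serotypes. Contaminating group B antigen should likewise not follow serotype. Quenching with biotin limits exchange between assemblies, and your single-colour controls deal with spillover. Free polysaccharide carries no fluorescence, while empty streptavidin has no reason to select the matching serum. A matched signal therefore requires recognisable polysaccharide attached to the label.

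Partial loss of sialic acid is subtler, because polyclonal rabbit serum may still bind a capsule that has lost some epitopes. That limits what a pass says about every epitope a human B cell might see. But you are asking whether serotype-specific recognition survives assembly, and the beads test that directly.

A good probe could also fail. Related capsules can cross-react, but your full mismatch panel would expose that. Only some of the captured IgG will be capsule-specific, yet even one percent of a hundred thousand antibodies on a bead gives a thousand capture molecules, and a repeating polysaccharide should bind them avidly. That also makes 2.5 µg/mL for 30 minutes on ice reasonable, and this binding is not expected to need the divalent ions that EDTA removes. The remaining dependency is the bead itself, since some capture beads bind only mouse, rat or hamster antibodies and would leave every tube blank. Even then, you would have spent no donor cells and passed no faulty probe.

Yes, run it as it stands, provided the bead specification includes rabbit IgG. Probes that meet your criterion can be taken as recognised by serotype-specific antibody after assembly and carried forward to the B cell work.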